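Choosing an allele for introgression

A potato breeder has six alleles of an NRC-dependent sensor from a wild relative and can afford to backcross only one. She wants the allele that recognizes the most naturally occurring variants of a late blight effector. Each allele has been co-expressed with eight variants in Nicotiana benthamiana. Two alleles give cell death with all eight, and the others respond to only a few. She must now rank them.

The ranking depends on whether each death required an effector. A sensor moved between species can activate the recipient's NRC helpers by itself, which mimics broad recognition. Discarding such an allele is also premature, because it may confer real resistance. Lowering its expression may leave the unwanted death intact.

The breeder should express each allele alone in wild-type and nrc2/3/4 plants. Death restricted to wild type calls for replacing the helpers. In the knockout, she tests the wild relative's NRCs under the 35S promoter, with and without each allele. A suitable helper stays silent in both tests but supports death with a known compatible sensor and effector. Evidence for this mismatch is narrow, and some donor helpers also fire without effector, so each pairing needs checking.

She then repeats the panel in knockout leaves, delivering allele, validated helper and variant together at a starting OD600 of 0.2. At three days, a variant counts only if omitting it, or substituting an unrelated sensor, abolishes death. These counts give a provisional ranking. Infection tests on stable transformants should precede backcrossing, since recognition does not ensure protection.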